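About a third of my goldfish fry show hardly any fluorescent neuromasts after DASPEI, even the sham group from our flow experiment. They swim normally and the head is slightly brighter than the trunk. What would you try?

I would first restain a few dim fry alongside bright ones in fresh dye, awake and with plenty of room. My best bet is uneven staining, since the shams are affected too. A slightly brighter head is common because neuromasts are dense there, and normal swimming doesn't exclude hair cell damage.

Use about 0.005% DASPEI in clean tank water for 20 to 30 minutes in the dark, with a few fry per 50 mL. Rinse twice, anaesthetise lightly and image straight away with fixed settings. Include some stock fry that never entered the apparatus, then work through these causes.

1. If the dim fry now label, the staining routine was responsible. Anaesthetic before or during staining can reduce uptake, and signal fades while fish wait. Stagger small batches so that every fish has the same timing, and check whether the failures were the last ones imaged.
2. If they stay dim while stock fry label, suspect handling or the apparatus, which shams also experience. Nets and mesh scrape neuromasts, and brass fittings can release enough copper to kill hair cells. Transfer fry in a cup, test the rig water for copper, and restain after three to five days in clean water. Recovery supports temporary damage.
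3. If some stock fry also stay dim, check the rearing water for copper, chlorine and ammonia, and ask about recent medications, particularly aminoglycosides. Correct any problem and retest a week later.
4. If all the fish are faint, or the dimmest are the darkest, detection may be marginal. Try a long-pass GFP filter and higher magnification, since a narrow green filter discards much of DASPEI's yellow-orange emission.

Should that leave it unresolved, fix a few dim and bright fry for phalloidin. Intact bundles indicate an uptake problem, whereas missing bundles indicate real loss.

For now, don't score dim fish as having zero neuromasts or silently drop them. Record how many fail in each group, and mix sham and flow fish across staining batches next time.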